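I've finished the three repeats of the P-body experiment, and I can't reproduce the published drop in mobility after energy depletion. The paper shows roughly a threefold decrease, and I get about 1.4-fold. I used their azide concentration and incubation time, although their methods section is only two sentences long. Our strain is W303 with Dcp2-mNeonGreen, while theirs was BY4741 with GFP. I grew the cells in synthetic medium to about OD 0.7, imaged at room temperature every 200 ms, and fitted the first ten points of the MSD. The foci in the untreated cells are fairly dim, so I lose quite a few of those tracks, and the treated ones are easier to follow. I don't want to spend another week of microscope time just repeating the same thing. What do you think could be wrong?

My best bet is that you are underestimating mobility in the untreated cells. Dim, fast foci are the ones you lose, so the surviving tracks are biased towards slow ones, shrinking the fold change.

Check your existing movies first. Compare single-frame displacements, including short tracks, and see whether they are cut off at your linking radius. If so, widen it and allow one-frame gaps. Fit only the first three or four MSD points with a free intercept, since localisation error can mask slowing, then compare foci of similar brightness. If the ratio climbs, tracking is contributing.

Next I would suspect the treatment. Azide blocks respiration, but yeast in glucose still make ATP by fermentation, and their methods may leave out glucose removal or 2-deoxyglucose. Medium pH also matters, because azide enters more readily in acidic conditions. So does delivery: azide added straight to a growing culture can slow particles much more than the same dose in glucose medium after a sugar-free wash, possibly because it acidifies the cytosol more. Ask the authors about all three.

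Then book one short session, splitting a culture at OD 0.4 into untreated, your current treatment, and glucose-free medium at pH 5.5 with 10 mM azide and 20 mM 2-deoxyglucose for 30 minutes. If you currently wash first, include a sample with azide added directly. Image at 50 to 100 ms if the signal allows. Stronger slowing with either alternative points to the treatment.

If neither tracking nor treatment explains it, request their strain, since background and tag can affect P-body size. Your 1.4-fold may be correct for your cells.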